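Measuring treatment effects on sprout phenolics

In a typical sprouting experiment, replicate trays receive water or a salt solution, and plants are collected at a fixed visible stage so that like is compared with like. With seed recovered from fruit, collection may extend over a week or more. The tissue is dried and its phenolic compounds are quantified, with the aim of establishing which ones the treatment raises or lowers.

Appearance is an unreliable guide to chemistry. The first and last sprouts to reach a stage can be further apart in composition than salted and unsalted ones, even when their total phenolics agree. A compound may also rise sharply under salt in one group and barely move in the other.

Pooling yields only the weighted mean, C = (1 − w)E + wL, in which E and L are early and late concentrations and w is the late proportion of dry matter. Because salinity can alter all three, a change in C is ambiguous.

Define early and late windows from a preliminary germination test, and apply the same stage criterion in both. Dry, weigh and analyze each tray's two cohorts individually. Cross cohort with treatment and cultivar in a mixed model with a random tray term, then report effects and mass proportions by cohort. Recomputing C with the control's w shows how much of an overall change reflects the mixture.

How widely the pattern holds is not established. Pooling remains acceptable where development is synchronous or a pilot finds that cohorts share both composition and response.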